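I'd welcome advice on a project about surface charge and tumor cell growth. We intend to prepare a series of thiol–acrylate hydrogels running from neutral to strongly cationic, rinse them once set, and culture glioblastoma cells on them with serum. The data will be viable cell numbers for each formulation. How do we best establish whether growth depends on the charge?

Build the project around preparing each formulation in two ways. Rinsing alone makes growth seem to depend on charge, yet neutral gels that have been dialyzed and ethanol-treated support about as many live cells at a week as strongly cationic ones, a roughly tenfold gain. This is unexplained, and known for one line in 10% serum on one PEG diacrylate-crosslinked family, so check it in yours.

Start with sterile ingredients and reserve rinse-only gels of every formulation, neutral included. Give matching cured gels several days of dialysis in water and then a 1-hour soak in 70% ethanol. Finish both sets with three PBS washes and 1 hour in 37°C medium. Seed them side by side with plastic controls, and assess live cells, dead cells and morphology at 3 and 7 days.

Now compare the charge advantage between sets. If it is still there after treatment, report that, without assuming that the gels are residue-free. If it has gone, conclude that treated gels need no charge, and treat the whole series from then on.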